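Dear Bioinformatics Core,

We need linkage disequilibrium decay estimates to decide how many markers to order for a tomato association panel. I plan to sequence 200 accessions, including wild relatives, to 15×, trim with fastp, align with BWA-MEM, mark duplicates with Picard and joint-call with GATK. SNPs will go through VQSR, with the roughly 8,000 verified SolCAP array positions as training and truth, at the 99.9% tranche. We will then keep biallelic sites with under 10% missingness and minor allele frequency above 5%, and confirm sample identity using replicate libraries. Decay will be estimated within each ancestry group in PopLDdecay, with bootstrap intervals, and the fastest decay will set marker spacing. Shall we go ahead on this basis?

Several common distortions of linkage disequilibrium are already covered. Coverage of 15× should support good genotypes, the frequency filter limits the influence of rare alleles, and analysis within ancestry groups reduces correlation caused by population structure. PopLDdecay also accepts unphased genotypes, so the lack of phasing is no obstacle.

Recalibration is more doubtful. What does verification of the SolCAP positions actually guarantee? It shows that the polymorphisms exist, whereas VQSR learns from the annotations that your own reads produce there. Among 8,000 sites in a panel containing wild relatives, some are likely to lie near paralogues or indels and be poorly mapped or strand-biased. As training sites, they teach the model that such calls are good. As truth sites, they also set the cutoff: the 99.9% tranche can discard only about eight, so even one percent of badly called markers would pull the threshold down among the artefacts.

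False SNPs from misplaced reads are often common and well covered, so they can pass the frequency and missingness filters. They correlate poorly with their neighbours and make decay look faster. Replicate libraries would repeat the same errors, and bootstrap intervals would surround the biased estimate. Taking the fastest decay could then select the worst affected group, so the risk is ordering more markers than you need.

I would go ahead after one change. Extract the SolCAP records from the raw joint calls and remove those with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking these cutoffs against your distributions. Then recalibrate the full raw callset with only the survivors as both training and truth.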